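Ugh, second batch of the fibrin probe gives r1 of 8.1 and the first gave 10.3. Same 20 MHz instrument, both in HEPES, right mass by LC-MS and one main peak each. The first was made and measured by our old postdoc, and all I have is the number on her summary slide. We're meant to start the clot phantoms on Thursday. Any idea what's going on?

I'd suspect the concentration behind one of the numbers, since LC-MS won't reveal water or salt in the powder. Check these in order:

1. Get Gd measured in your stock by ICP, or by Evans NMR if that's quicker. Going by weight could easily make r1 read 20% low.
2. Look for her temperature in the instrument files. Room temperature versus 37 °C could explain much of the gap.
3. Test both batches with xylenol orange if any of hers survives, since free Gd could have inflated her value. Measure their r1 side by side too.
4. Calculate r1 at each concentration from about 0.02 to 2 mM, with replicate blanks. Some peptide probes self-associate and tumble more slowly when concentrated, so she may have used stronger samples.

If yours has verified Gd content and no free Gd, start Thursday, using r1 at your phantom concentration if it varies. If ICP is late, make all the phantoms from one stock and save an aliquot to correct the concentrations afterwards.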